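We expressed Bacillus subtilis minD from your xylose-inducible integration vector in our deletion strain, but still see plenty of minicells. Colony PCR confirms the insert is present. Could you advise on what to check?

The likeliest cause is too little MinD, so check the induction conditions first. Glucose represses many xylose-inducible constructs, so use LB or another glucose-free medium and try 0, 0.05, 0.2, 0.5 and 1% xylose. Dilute to an OD600 of about 0.01 and allow at least five generations with inducer before imaging. Include xylose in the starter culture too, because existing minicells persist after division has been corrected.

Run wild type and the deletion strain alongside, and use a membrane stain such as FM 4-64 to score cell length and polar septa in about 300 cells each. Polar septa tell you whether division is still going wrong. If they decline as xylose rises, use the lowest concentration that looks like wild type. Long filaments with few septa suggest that you have overshot.

If xylose makes no difference, examine the construct, since an internal colony PCR shows only that the gene is present. Confirm both integration junctions and, for an amyE vector, loss of the halo on starch plates flooded with iodine. Sequence the promoter and insert, checking for a good Bacillus ribosome binding site about 7 to 9 bases before the start codon, as not every vector supplies one. Remove any C-terminal tag or accidental extension, because MinD binds the membrane through its C-terminal helix. A Western, if you have an antibody, will separate poor expression from inactive protein.

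If intact MinD is being made, suspect the deletion strain. The minC gene lies immediately upstream, and damaging it or destabilizing its transcript gives minicells that MinD alone cannot correct. Sequence across minC and the deletion junction, then try complementing with minCD together. Rescue by the pair but not by minD alone points to a MinC shortage.

Should that also fail, move the deletion and verified construct into fresh wild type and test two or three transformants, which should separate them from any unlinked mutation.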